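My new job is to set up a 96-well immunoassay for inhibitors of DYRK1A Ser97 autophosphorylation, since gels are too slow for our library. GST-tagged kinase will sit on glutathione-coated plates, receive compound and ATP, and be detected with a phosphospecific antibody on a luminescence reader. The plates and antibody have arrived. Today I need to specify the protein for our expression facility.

The reader needs a difference between wells with and without ATP, and wild type won't provide one. Ser97 reacts during folding, so mature kinase has missed its chance even if I dephosphorylate it. Wild type expressed cold also stays blank, seemingly for lack of earlier tyrosine phosphorylation. I'll therefore order the activation-loop phosphomimetic Y319E, made in E. coli at 6 °C and purified cold. Y319D is my fallback, whereas the Tyr321 equivalents would aggregate. Before coating a whole batch, I'll verify that a few wells start dim and brighten with ATP.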